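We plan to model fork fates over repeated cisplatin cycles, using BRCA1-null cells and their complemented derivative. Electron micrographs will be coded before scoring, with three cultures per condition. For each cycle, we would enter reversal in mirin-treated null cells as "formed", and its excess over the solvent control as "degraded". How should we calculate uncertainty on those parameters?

Most people would ask about scorer bias, which your coding handles. The larger uncertainty is that both parameters assume a blocker changes only one flow. When it also disturbs a competing branch, the difference contains both changes. In bacteria, aminooxyacetate can even raise the sulfide output it should lower, probably because it inhibits sulfide consumers too.

Your competing branch is repriming, which earlier doses can promote. Mirin diminishes the detectable gaps it leaves and may reroute those forks into reversal. Both parameters could be too high, and no confidence interval would reveal it.

Rescue can occur even when reversed forks rarely form, so call that difference "mirin-sensitive reversal". Follow formation across cycles in complemented cells without mirin, remembering that they adapt more weakly, and record internal gaps. Assess degradation from IdU shortening in matched null-cell fibers, using 20 minutes of IdU and then 60 of CldU with cisplatin. Calculate your intervals across cultures from those separate measurements.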